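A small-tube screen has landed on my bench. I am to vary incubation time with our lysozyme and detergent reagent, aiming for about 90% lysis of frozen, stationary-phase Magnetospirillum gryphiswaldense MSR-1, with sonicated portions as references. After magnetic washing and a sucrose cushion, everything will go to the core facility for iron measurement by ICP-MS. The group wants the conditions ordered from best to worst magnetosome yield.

Ninety percent lysis leaves a tenth of the cells unopened, with their magnets still inside. After this treatment, whole cells come through even ten washes and a 60% cushion, and iron is higher than after mechanical lysis. Their contents are a plausible, unproven source of that excess. However precise ICP-MS is, it cannot say where iron sat before digestion.

So I have to hold back part of every tube before the acid goes in, along with starting culture for iron per cell. I'll disperse the reserved samples and tally cells by phase contrast and DNA fluorescence together, as damaged ones may not stain. Adding a known number of cells will show whether I'm missing any. Each tally, scaled to the tube and multiplied by iron per cell, caps what leftovers could contribute.

I'll order conditions by raw iron only where that cap is well below the gap and clumps can't be concealing cells. For the rest, I'll re-extract by sonication at 4°C, using 20 kHz and 70% amplitude for 20 minutes, 1 second on and 1 second off.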